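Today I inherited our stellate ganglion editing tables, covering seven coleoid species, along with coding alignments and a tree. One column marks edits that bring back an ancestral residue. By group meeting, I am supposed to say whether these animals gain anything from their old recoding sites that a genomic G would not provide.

That column only tells me G was once tolerated, so everything stays in. If editability is worthless, A-preferring strong recoding sites number at most the strong synonymous count times the nonsynonymous-to-synonymous ratio among weak sites. The rest prefer G. I'll multiply these classes by background nonsynonymous and synonymous A-to-G rates respectively, sum them, and test for missing substitutions, calling ancestral editing without the tested descendant. A deficit would favour adaptation. Published replacement rates conflict without explanation, so I'll change my species set, then my calling rule, and compare.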